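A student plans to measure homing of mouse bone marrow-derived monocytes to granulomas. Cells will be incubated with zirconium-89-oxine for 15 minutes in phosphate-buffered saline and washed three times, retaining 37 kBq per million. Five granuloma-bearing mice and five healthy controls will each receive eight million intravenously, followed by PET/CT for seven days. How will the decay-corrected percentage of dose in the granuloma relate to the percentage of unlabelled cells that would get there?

PET follows zirconium-89, so the two percentages will agree if labelled monocytes migrate normally and the isotope stays with them.

Oxine carries zirconium across the membrane, after which it binds intracellular proteins. Three washes remove most unbound activity, and 15 minutes in saline is a mild treatment. Radiation damage is the obvious concern, but 37 kBq per million is a low loading, and monocytes do not need to divide to reach a lesion. It is unlikely to change homing much, particularly over the first few days, when most recruitment occurs. Each mouse receives about 300 kBq. With a half-life of 78 hours, roughly 70 kBq remains at day seven before allowing for excretion, which is workable with longer scans.

Some label will escape through efflux and cell death. Released zirconium tends to go to bone, and labelled debris to liver and spleen, so gradual loss usually lowers the granuloma figure somewhat. Cells that die within the lesion can also leave label there, making late scans a better record of arrival than of surviving cells. Neither process should overturn the early measurement.

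The decay-corrected percentage of dose in the granuloma should therefore approximate the percentage of unlabelled cells that would arrive after the same injection, most closely over the first one to three days, and probably with a modest underestimate later.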